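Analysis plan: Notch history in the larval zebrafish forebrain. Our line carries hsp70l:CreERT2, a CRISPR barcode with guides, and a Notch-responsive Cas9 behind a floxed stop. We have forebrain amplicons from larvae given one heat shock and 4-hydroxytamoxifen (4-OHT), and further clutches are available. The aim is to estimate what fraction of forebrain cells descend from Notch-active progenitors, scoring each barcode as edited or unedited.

One shock, or a few widely spaced, leaves roughly three quarters of barcodes unedited, probably because CreERT2 appears only briefly. We will therefore heat new embryos at 8 hours post-fertilization (37°C, 35 minutes) and add 10 µM 4-OHT. From 24 hours, single embryos in PCR tubes holding 100 µl of that solution will undergo 16 thermocycler cycles of 25 minutes at 37°C and 45 at 28.5°C. Most barcodes should become edited, with larger deletions but no added mortality. Because evidence is limited, we will check editing and survival against single-shock siblings.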